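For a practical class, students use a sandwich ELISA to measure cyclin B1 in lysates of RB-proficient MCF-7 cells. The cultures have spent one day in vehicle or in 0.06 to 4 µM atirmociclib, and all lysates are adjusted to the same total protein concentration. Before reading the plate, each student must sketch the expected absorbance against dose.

Most people would first draw a curve falling to a plateau.

**1. What does that miss?**

Micromolar atirmociclib may also inhibit CDK1 or CDK2, stopping cells in G2/M, where cyclin B1 is abundant.

**2. What should students draw?**

After comparing their doses with its Ki values across the CDKs, they should draw a dip followed by a partial rise near 4 µM, probably remaining below vehicle.

**3. How can they test this unproven mechanism?**

They should look at that dose for G2/M accumulation by DNA staining and for growth inhibition in RB-deficient cells.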